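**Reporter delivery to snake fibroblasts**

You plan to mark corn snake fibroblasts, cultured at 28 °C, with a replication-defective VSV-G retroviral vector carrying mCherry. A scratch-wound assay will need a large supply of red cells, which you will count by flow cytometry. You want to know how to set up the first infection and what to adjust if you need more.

**What to check.** Test the infection temperature before ordering more vector. Using the culture incubator by default can cost much of the yield: loggerhead turtle skin fibroblasts grow at 26 °C but are transduced markedly better at 37 °C. That benefit is established for loggerhead cells, so both delivery and heat tolerance need testing in your snake line.

**Procedure.** At biosafety level 2, expose triplicate wells to one batch and dose of vector for 16 hours at 28 °C, 30 °C and 37 °C. Include vector-free controls at each temperature. Change the medium, give all plates a week at 28 °C, and count live red cells. Use absolute numbers, because a high percentage can hide heavy losses. The result tells you whether warming helps, without identifying a mechanism.

**Action.**
- If delivery is poor throughout, the test is inconclusive. Check the titre and confirm that the cells are dividing.
- If 28 °C does at least as well, or supplies enough cells, keep it.
- If warming gives more live red cells and they resume division, infect at the best temperature and culture at 28 °C.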